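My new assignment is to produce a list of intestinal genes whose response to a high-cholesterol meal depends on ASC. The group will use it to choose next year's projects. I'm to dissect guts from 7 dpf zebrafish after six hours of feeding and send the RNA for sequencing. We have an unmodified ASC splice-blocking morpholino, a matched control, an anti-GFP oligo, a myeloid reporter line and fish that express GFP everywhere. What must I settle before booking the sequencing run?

The list will mean something only if ASC is reduced while the fish are eating. My reflex would be to inject eggs, but that oligo is wearing off after about 5 dpf, and I could end up sequencing two nearly identical groups.

I don't need gavage or a conjugate to solve this. Plain ASC splice blocker in the water lowers its target mRNA in the gut cells that take it up, and it prevents myeloid accumulation after this very meal. So I'll soak them.

First I'll check delivery in my hands. Siblings from the ubiquitous GFP line will spend 48 hours, starting at 6 dpf, in 20 µM anti-GFP or control morpholino. Both must be untagged, since fluorescein overlaps with GFP. I'll compare intestinal fluorescence blind, and dimming relative to the control will tell me that active oligo is getting in.

For the main experiment, I'll split each clutch at 6 dpf between 20 µM ASC oligo and 20 µM matched control. After 24 hours, half of each group gets the high-cholesterol meal and half gets control food. The oligos stay in the water for the full six hours. I'll treat some myeloid reporter larvae in parallel to confirm that the accumulation is blocked.

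Next comes the choice of tissue. Tagged oligo is visible only in the epithelium of a specialized mid-intestinal segment, though active oligo may reach other cells at levels too low to see. I'll collect that segment first, and I won't use the rest of the gut as an untreated reference.

In the analysis, I'll look for genes whose change with diet differs between the two oligos, accounting for clutch. Because some ASC will remain, a gene missing from my list could still depend on it. I'll call the list "meal responses sensitive to partial ASC knockdown" and set up the GFP cross this week.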